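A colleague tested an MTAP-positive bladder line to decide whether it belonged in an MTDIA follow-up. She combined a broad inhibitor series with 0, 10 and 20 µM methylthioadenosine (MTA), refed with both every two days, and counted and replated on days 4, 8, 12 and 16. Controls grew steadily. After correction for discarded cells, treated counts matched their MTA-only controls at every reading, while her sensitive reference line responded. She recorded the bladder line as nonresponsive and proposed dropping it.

Her conclusion is sound. A negative result with an MTAP inhibitor is doubtful when treatment stops at around six days. Some lines withstand that much exposure, possibly by producing more MTAP, and then prove sensitive to nanomolar doses by about day 12. A responding reference line would not rule that out. Omitting MTA can also conceal sensitivity, because cells lose their own to the medium.

Here, however, the counts run to day 16. The cultures received regularly renewed inhibitor with up to 20 µM MTA, and the controls had room to grow. A delayed response should have appeared as a declining ratio of treated to control cells in the later readings. There was no such trend, so nothing calls for an extension, and an MTAP blot would not alter the decision.

She can drop the line as proposed or keep it as a negative comparator. Her record should give the highest dose tested and state that no IC50 was reached through 16 days at any of the three MTA concentrations.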